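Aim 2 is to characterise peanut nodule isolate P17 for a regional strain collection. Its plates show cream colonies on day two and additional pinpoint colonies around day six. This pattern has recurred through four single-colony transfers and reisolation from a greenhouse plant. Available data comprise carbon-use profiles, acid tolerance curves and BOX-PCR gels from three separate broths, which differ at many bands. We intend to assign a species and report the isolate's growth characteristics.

Three broths of one strain should give essentially the same fingerprint, and these disagree widely. Together with the early and late colonies, this suggests that P17 contains a fast and a slow grower. Its history offers little reassurance, since closely associated bacteria can pass together through both colonies and nodules.

Separation will therefore precede species assignment. Individual colonies will receive five minutes of top-speed vortexing in buffered sodium deoxycholate. Lacking a validated dose, we will screen dilute solutions against buffer alone and adopt one that spares both types. Dilution plates will be kept for seven days or longer before several cream and pinpoint colonies are picked.

A line will be accepted only when its progeny look alike and its fingerprint repeats. Accepted lines will undergo 16S rRNA sequencing, MALDI-TOF and individual peanut inoculation with uninoculated controls. Any nodules should yield only the inoculated type, and non-nodulators will also be archived.

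If two distinct, stable lines emerge, we will deposit both and repeat the carbon and acid assays on each. Dimorphism will be considered only if the types match genetically.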